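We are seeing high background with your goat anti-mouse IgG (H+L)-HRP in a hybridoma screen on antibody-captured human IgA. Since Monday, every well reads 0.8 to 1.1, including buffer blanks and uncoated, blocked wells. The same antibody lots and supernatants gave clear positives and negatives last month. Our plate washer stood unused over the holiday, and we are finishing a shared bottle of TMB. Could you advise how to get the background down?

The likeliest cause is a contaminated or clogged washer, followed by contaminated TMB. Signal in uncoated blanks argues against antibody cross-reactivity.

- Mix TMB and stop solution in unused wells. If they turn yellow or read above about 0.1, replace the TMB.
- Run blocked blanks with conjugate, comparing machine washing against hand washing with fresh buffer, using fresh TMB for both.
- If only hand washing helps, decontaminate the washer's bottles, lines and manifold per its manual, rinse thoroughly and check aspiration. Use five 300 µL washes of fresh PBS with 0.05% Tween 20.
- If both stay high, remake the blocker and conjugate dilution, then titrate from 1:5,000 to 1:20,000.

Keep your supernatants at 4°C and retest once blanks read below about 0.1.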